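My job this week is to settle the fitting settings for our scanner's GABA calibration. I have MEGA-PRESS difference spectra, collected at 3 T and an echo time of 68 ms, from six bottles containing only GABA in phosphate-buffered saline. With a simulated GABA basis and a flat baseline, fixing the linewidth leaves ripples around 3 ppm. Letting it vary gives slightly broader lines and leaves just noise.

Would the extra width be hiding anything? In brain spectra it can, because a GABA component may expand over unmodelled macromolecules and a separate 3.2 ppm feature, giving a tidy residual and a poorer measurement. These bottles hold only GABA and salts in water, so those signals are not there to be absorbed. The ripples point to an ordinary linewidth mismatch, and removing them is a real improvement. I will take the variable-width fit, regress its amplitudes on the prepared concentrations, and use that line for calibration.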